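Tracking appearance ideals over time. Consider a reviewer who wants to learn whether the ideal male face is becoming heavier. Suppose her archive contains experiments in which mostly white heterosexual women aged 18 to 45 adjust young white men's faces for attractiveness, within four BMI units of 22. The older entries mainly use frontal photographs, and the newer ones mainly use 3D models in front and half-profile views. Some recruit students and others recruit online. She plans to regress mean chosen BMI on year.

Image format changes along with the date in this archive. Women set two-view 3D faces about 1.4 BMI units heavier than matched frontal photographs, slimming the photographs while leaving the models close to their starting weight. A growing share of 3D experiments can therefore produce a rising line even if tastes stand still. The choice between student and online raters matters only about a tenth as much.

The reviewer should code every entry by format, compare each format with the starting BMI of 22, and fit the trend within each. To join the two series, she needs a bridging experiment in which one panel adjusts the same faces both ways in randomized blocks. The mean of the raters' 3D-minus-photograph differences, if stable, is the first correction to try on the photograph entries. Adding 1.4 serves as a rough sensitivity analysis, though other ways of building 3D faces may yield other offsets.

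Until she has that bridge, she should report a change in ideals only where it appears within a single format.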